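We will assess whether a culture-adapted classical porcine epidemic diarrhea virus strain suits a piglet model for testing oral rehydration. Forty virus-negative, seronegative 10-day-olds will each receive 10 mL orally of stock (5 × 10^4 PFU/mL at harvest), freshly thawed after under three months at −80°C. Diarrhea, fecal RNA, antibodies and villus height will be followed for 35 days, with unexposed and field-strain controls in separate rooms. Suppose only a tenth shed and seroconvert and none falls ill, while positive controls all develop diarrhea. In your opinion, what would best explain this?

The first thing I would consider is whether the piglets received much less live virus than intended. The nominal dose is 5 × 10^5 PFU each, but that rests on the harvest titre, and an enveloped virus can lose infectivity on freezing and thawing. However, under three months at −80°C followed by a fresh thaw should cost little, perhaps a few-fold as a rough allowance. Susceptible piglets can be infected by very small amounts of virulent PEDV, so storage would have to remove several logs to make such a virus miss nine animals in ten. That would take a freezer failure or serious mishandling, and nothing here suggests either.

The animals could also be resistant through age or maternal antibody. But ten-day-olds are highly susceptible, yours are seronegative, and the field-strain controls all become ill. Assuming they come from comparable litters on the same feed, host resistance is a poor explanation.

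That leaves the strain itself. Culture adaptation selects for growth in a cell line, often at the expense of growth in villous enterocytes, so a respectable plaque titre can correspond to very few infectious doses for a pig. The pattern fits: roughly 36 piglets show neither shedding nor an antibody response over 35 days, and the four that do become infected stay well. Their apparent failure to spread infection to any penmates would point the same way.

The best explanation is therefore that the strain is attenuated by culture adaptation, with poor oral infectivity and little or no virulence at this dose and age. I would expect villus heights close to those of the unexposed controls. Back-titrating leftover inoculum would document the dose, but is unlikely to alter the conclusion. This strain is unsuitable for testing oral rehydration because it produces no fluid loss to treat, and your field-strain control is the better basis for the model.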